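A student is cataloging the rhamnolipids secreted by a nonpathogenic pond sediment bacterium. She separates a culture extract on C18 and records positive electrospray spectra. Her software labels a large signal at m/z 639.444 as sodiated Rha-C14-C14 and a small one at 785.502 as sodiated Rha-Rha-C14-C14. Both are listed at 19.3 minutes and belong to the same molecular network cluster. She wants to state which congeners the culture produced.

**1. Begin by overlaying the two extracted ion chromatograms. What would justify counting two products?**

Each ion must have its own peak, normally with the di-rhamnolipid first. An identical apex and shape suggest one compound, provided the gradient can resolve genuine pairs. Accurate mass and network membership cannot decide this, because ions made in the source pass both tests.

**2. If the traces coincide, why not call 785.502 the parent?**

The change can apparently run either way. Di-rhamnolipids lose sugar, but mono-rhamnolipids can also yield weak ions 146.058 Da heavier, probably by capturing released rhamnose. The dominant lighter ion makes Rha-C14-C14 the putative product and its partner a probable artifact.

**3. What would make that conclusion firm, and how far would it extend?**

Evidence for sugar addition is narrow, and no intensity cutoff exists. She should compare retention with both standards and spray pure mono-rhamnolipid at a matching concentration, looking for 785.502. Alternatively, she can isolate the peak and look for a single anomeric HSQC correlation near 4.6–4.8 and 99–100 ppm. Neither excludes traces or shows that the bacterium cannot make di-rhamnolipids.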